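Read a flat binding trace hastily, and you'll decide that your pull-down hit was false. But the purified protein on your sensor may be a dimer, while your bait accepts only monomers, probably because its site lies where the subunits meet. Separate them with acid, and binding can appear.

Now take the immune receptor Siglec-1. Trim sialic acid sugars off the cell, and one antibody stains more brightly, as though there were more receptor, while another hardly changes. The sugars were hiding it. In both cases, access sets the signal.

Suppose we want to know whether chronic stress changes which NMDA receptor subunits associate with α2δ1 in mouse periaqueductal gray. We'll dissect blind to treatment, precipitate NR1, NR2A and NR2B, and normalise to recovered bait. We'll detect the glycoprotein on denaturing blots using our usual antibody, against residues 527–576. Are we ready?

Again we're trusting one site to be equally available in every form of a protein, and any form that hides it will look rare. Our antibody is the choosy bait, and it can miss the pools on NR1 and NR2B while seeing the input and NR2A. We'd report a preference that the antibody created.

Pulling proteins apart won't rescue us, since the gel already does that. Attached sugars may be responsible, but that's unproven. So borrow the cytometrist's extra antibody. Blot every eluate, stressed and control, separately for the α2 N terminus and δ1, beside input and IgG lanes. Score a partner when both repeatedly beat IgG, whatever the internal antibody says.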